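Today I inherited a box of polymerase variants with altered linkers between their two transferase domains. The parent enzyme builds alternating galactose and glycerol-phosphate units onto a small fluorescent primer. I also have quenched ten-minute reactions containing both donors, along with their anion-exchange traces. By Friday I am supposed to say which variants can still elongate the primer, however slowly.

Most people would integrate everything eluting after the primer. But I expect slow variants to make short chains, where galactose's earlier shift offsets glycerol-phosphate's later one. Five added repeats could pass for untouched primer.

I'll therefore use 25% PAGE, first verifying separation with known short products. I'll load primer, single-donor and no-primer controls alongside, scan fluorescence, then stain with Alcian blue and silver. Primer-dependent ladders or smears distinct from those controls will count as elongation. I'll save the column for testing single transfers or finding longer polymer.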